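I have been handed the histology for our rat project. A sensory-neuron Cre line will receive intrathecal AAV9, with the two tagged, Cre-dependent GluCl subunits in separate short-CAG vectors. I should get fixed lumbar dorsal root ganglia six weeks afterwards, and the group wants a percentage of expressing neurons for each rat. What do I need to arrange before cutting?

I should allow for faint tags. In Nav1.8-Cre mice, this pair makes working channels but is hard to count by anti-GFP in sections. For rats, that is something I need to check.

I will stain injected and uninjected ganglia together, image them identically and plot each neuron's intensity, holding adjacent sections RNase-free. I want a separate bright group, a remainder matching uninjected tissue, and a count that hardly moves with the cutoff.

Why would the signal be poor? Each cell might make little protein, perhaps owing to the short promoter and the need to deliver and recombine two vectors. Or fixation and autofluorescence might conceal a thin membrane signal, in which case amplified staining could suffice. The cause is unsettled, and my comparison will not identify it. RNAscope is usable under either explanation, so my plan stays the same.

I will score injected Cre-negative rats for leak regardless. With clear separation, I will keep antibodies. Without it, I will count tag mRNA using the RNAscope eGFP probe, thresholded at the negative-probe mean plus two standard deviations.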